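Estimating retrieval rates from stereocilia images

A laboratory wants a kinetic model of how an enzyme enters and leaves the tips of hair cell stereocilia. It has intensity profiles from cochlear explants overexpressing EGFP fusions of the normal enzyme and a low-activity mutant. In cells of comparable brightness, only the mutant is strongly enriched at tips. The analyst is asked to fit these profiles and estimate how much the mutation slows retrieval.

A fit will convert any accumulation into a rate, including accumulation caused by the label. EGFP associates weakly with itself and could retain a protein that becomes concentrated in a narrow tip. The normal enzyme may never reach that local concentration, so neither its identical label nor comparable cell brightness excludes the effect. Additional explants share the same weakness.

Before fitting, remake both fusions with an unrelated monomeric protein, preserving promoter, linker and fusion site. Establish that the relabeled normal enzyme is active, and image the four constructs at similar expression. Compute E = (tip − background)/(shaft − background) from mean intensities, with E near one indicating no enrichment.

Model the accumulation only if the mutant's E exceeds the normal enzyme's under both labels, beyond variation among explants. Even then, delivery and retention must be considered alongside retrieval. If the excess vanishes, omit it as a probable artifact. Either label could be misleading, so resolve disagreement using a small epitope, ideally at native expression. This artifact is sparsely documented and its mechanism unproven, so no standard correction can replace the experiment.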